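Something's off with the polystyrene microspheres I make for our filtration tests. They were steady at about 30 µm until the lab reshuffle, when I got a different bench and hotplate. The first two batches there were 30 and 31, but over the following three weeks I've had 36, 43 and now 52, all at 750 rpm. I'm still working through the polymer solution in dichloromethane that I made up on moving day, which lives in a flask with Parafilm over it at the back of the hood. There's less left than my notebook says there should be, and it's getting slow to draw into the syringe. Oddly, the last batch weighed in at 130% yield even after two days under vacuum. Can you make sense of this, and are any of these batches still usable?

Your polymer solution has been losing dichloromethane, which attacks and passes through Parafilm. The stock is now more concentrated and viscous, so it makes bigger droplets, and each millilitre holds more polymer than you calculated, hence the 130% yield. The two good batches after the move largely clear the new hotplate.

To confirm it, dry 1 mL of stock to constant weight in a tared glass vial and compare the residue with your recipe. Then make fresh solution in a bottle with a PTFE-lined screw cap, and you should be back near 30 µm at 750 rpm. Weigh the bottle after each use and before the next, so you can replace any lost solvent. If fresh stock still runs large, check the actual stirring speed.

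The 30 and 31 µm batches are fine to use. The others are still polystyrene and may be useful at their measured sizes, but they can't stand in for 30 µm material. Check their size spread and look under the microscope for hollow or fused spheres, then sieve if you need a narrower cut. Dry the last batch for another day and reweigh it before use, since larger spheres hold solvent longer.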